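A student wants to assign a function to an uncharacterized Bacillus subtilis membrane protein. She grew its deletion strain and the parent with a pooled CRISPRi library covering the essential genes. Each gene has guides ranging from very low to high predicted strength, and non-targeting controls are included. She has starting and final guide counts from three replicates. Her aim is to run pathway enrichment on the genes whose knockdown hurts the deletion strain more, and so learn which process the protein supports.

**1. Which genes should go into the enrichment test?**

She should pool the hits from two scores: the area between the strains' knockdown curves, and their difference in fitted fitness at zero predicted strength.

Area alone can miss a gene that is already very sensitive in the parent and becomes more so in the mutant. Most of its guides drive both strains to the fitness floor, leaving only the weakest to show a difference. A gap spanning a tenth of the range shrinks tenfold on averaging. If the relevant pathway consists of such genes, it could vanish from her enrichment results.

**2. How does she build that list?**

First, she calculates log2 fold changes relative to non-targeting guides at equal generations, and scales strength s from 0 to 1.

Next, she fits f(s) = B/(1 + exp(−H(s − M))) per gene and strain, with plateau B, steepness H and midpoint M. She allows negative M, leaves f(0) free and keeps flat, heavily depleted curves.

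For every gene, she computes the mean of f_mutant(s) − f_parent(s) and, separately, f_mutant(0) − f_parent(0). Where no guides lie near zero, she substitutes the lowest strength covered in both strains.

She then obtains 95% intervals from a paired bootstrap that includes replicate variation. Either interval excluding zero makes a candidate, and any false discovery adjustment spans both sets of tests. Weak-end hits need not pass an area cutoff.

Finally, she reports the union with direction and detecting score, and sends the negative hits to enrichment.

**3. What should she check before naming a pathway?**

She should plot each measure between strains and judge hits against any global shift, remembering that detrending can erase real shared effects. Weak-end hits need several agreeing guides with counts above the detection limit. In individual retests alongside non-targeting controls, a weak guide should separate the strains while a strong one impairs both. Genes saturated throughout in both strains need earlier samples or remain unresolved. Evidence on how much the second score adds is limited, so these retests matter.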